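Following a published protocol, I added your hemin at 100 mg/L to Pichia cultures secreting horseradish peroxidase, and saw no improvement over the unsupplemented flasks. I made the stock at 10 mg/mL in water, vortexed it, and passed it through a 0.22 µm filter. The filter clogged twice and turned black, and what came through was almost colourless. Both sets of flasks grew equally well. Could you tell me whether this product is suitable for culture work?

Yes, hemin is suitable for culture work, but it barely dissolves in plain water. The black filter and colourless filtrate show that nearly all of it stayed on the membrane, so your cultures received almost none.

1. Dissolve it at 10 mg/mL in 0.1 M NaOH, mixing until no particles remain. DMSO also works, but would reach 1% in the culture at this concentration.
2. Pass the alkaline stock through a 0.22 µm PES filter. It should go through readily and stay very dark.
3. Make it fresh and protect it from light. Don't neutralize it, or it may precipitate.
4. Add 10 mL per litre for 100 mg/L at the start of induction, slowly and with swirling. Use medium buffered at pH 6 or slightly above, since hemin comes out of solution in acid, and give the controls the same amount of NaOH.

I'd compare 0, 10, 30 and 100 mg/L, as a lower dose is often enough. Hemin has weak peroxidase activity of its own, so include a supplemented blank, ideally a culture of the parent strain.

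If there's still no gain, incubate some unsupplemented supernatant with 5 to 10 µM hemin for an hour and reassay against a hemin blank. A rise means you have enzyme lacking heme, while no change points towards expression or folding, for which I'd try inducing at 20 to 25 °C.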